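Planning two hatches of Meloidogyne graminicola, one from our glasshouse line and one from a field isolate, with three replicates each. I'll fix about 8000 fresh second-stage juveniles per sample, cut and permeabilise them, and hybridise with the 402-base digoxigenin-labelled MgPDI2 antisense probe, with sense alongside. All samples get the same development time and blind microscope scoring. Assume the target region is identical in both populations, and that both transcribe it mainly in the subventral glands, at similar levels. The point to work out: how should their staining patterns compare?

Let's work out what sets the stain. We need the transcript to be present, the probe to reach it and pair with it, and the colour reaction to run for a comparable time. We've assumed the same target sequence, the same main site of expression and similar abundance, and we've fixed the development time. That leaves little reason for the populations to differ.

Could access differ? The cuticle is a strong barrier, so staining depends on where each juvenile is cut and how well it is permeabilised. We should expect some pale or unstained fragments in every tube. To create a population difference, though, one line would have to be consistently harder to cut or digest. These are fresh juveniles of the same species and stage, processed in the same way, so a large systematic effect is unlikely. With about 8000 per sample, we should have plenty of anterior fragments containing the glands to score.

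Could the field isolate give more background? Adhering material or endogenous enzyme activity might add colour, and cut ends sometimes trap reagent. That would have to mimic or obscure a discrete gland signal to mislead us, and it should also appear with the sense probe. Nothing here suggests a problem on that scale.

We should therefore expect essentially the same pattern in both populations: antisense staining concentrated in the subventral oesophageal gland cells, behind the median bulb where the glands overlap the anterior intestine, at broadly similar intensity, with little or none in the sense controls. Individual fragments will vary, but we should see no consistent difference between the glasshouse line and the field isolate. Because the stain is only semiquantitative, small differences in darkness would not demonstrate different expression.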